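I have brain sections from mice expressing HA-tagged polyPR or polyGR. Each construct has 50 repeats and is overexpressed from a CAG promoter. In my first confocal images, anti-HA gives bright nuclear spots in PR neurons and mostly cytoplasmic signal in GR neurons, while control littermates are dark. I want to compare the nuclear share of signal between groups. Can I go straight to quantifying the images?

Yes. PolyPR staining becomes a concern when hundreds of repeats are expressed from an endogenous promoter. There, tag and repeat antibodies can both miss the protein, and expression has to be established through transcripts and denatured lysate. Your construct has 50 repeats under a strong promoter. That form is known to stain in nuclei, and your signal is clearly above the controls, so ordinary image analysis is appropriate.

Acquire all groups with the same settings and avoid saturating the bright spots. Outline nuclei with a DNA stain and cell bodies with a neuronal marker, so that the HA channel does not define its own boundaries. Subtract background estimated from the control littermates. For each expressing neuron, divide integrated nuclear HA intensity by integrated intensity over the whole cell body, including the nucleus.

Sample matching brain regions, apply one positivity threshold throughout, and code the files to hide group identity. Average the cells within each mouse, then compare groups with the animal as the unit of replication.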